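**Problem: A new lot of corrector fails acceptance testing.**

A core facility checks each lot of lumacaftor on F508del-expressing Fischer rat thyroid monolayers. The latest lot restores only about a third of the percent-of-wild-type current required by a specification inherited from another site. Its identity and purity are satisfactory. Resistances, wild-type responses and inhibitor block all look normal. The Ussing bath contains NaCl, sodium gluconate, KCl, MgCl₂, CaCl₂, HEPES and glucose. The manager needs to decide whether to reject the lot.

**Likely cause.** Corrector-rescued F508del current depends on phosphate in the recording bath, whereas wild-type current shows no detectable dependence. This bath has none. In these cells, that can cut lumacaftor-rescued current to around a quarter, enough to fail a good lot. The wild-type reference stays normal, so it neither warns of the loss nor cancels it.

**Remedy.**

1. Put the decision on hold and look up the solution used to set the specification. If it contained phosphate, the present result is not comparable.
2. Remake the apical and basolateral solutions with 2.4 mM KH₂PO₄ and 1.24 mM K₂HPO₄. These bring 4.9 mM potassium, so lower KCl by that amount. Keep concentrated calcium away from concentrated phosphate, adjust the final mixture to pH 7.4 at 37°C, and discard it if it precipitates.
3. Continue making the chloride gradient with sodium gluconate. A sodium-free apical solution abolishes the phosphate effect.
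4. Run the new lot, vehicle and wild-type in the same solutions with the same stimulation. Include a previously accepted lot if any remains.
5. Measure the fall in current after CFTRinh-172. Score each lot as 100 × its fall divided by the wild-type fall, and score vehicle likewise.
6. Verify the diagnosis on paired inserts with and without phosphate, keeping potassium, chloride and pH equal. Phosphate should raise corrected current and leave wild-type about the same. Published support is limited, so this local confirmation is worth the inserts.

**Decision.** Accept the lot if it meets the specification under matching conditions. If it still falls short while an accepted lot passes, suspect the material or its stock solution. If the specification was itself set without phosphate, the omission does not explain the gap, and another cause must be sought. Never pass a lot by multiplying the original reading by four, since the factor may differ between protocols. File that reading as a phosphate-free measurement that probably understates rescue.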